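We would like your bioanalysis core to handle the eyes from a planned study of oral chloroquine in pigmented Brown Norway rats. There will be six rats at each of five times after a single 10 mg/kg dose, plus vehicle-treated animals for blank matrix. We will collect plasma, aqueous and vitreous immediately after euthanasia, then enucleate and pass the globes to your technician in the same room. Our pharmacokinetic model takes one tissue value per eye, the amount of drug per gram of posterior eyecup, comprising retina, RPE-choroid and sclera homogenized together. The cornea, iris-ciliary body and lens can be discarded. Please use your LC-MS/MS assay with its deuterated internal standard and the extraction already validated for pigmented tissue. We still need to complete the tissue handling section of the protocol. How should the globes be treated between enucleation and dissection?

The usual reason to snap-freeze a globe is to stop drug moving between compartments after death, so I need to consider which movements could change your result. The aqueous and vitreous will already have been collected, and the retina, RPE-choroid and sclera go into one homogenate. Chloroquine moving among those three layers changes neither the total drug nor the total weight. Freezing would preserve a distribution that your model does not use.

What could matter is drug entering or leaving the eyecup. In Brown Norway rats, I expect most ocular chloroquine to be bound to melanin, with some trapped in lysosomes, so little should escape or be metabolized during a short cold hold. Tight binding could make recovery difficult, and a deuterated standard alone would not correct for that, but the extraction is already validated for pigmented tissue.

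The iris and ciliary body deserve more thought, because they will also be rich in drug and are meant to be excluded. I doubt that much could diffuse from them in minutes. Transfer of pigment fragments is more plausible, and freezing and thawing would encourage it by rupturing cells. Dissecting the eye while still frozen avoids the thaw, but a small rat globe emptied of its fluids will have collapsed, making a clean cut behind the ciliary body harder. With our technician in the same room, there is no transport delay to justify that difficulty.

That leaves the weight. An eyecup this small can dry appreciably in open air, while soaking it could add water and wash out unbound drug. Both are easy to avoid, so I am confident that ordinary fresh dissection is the right choice.

I would write that each globe is placed in a closed tube on wet ice, without buffer or fixative, and dissected fresh as soon as it is received, with about fifteen minutes as a practical target. The cornea, lens and iris-ciliary body are removed, and the posterior eyecup is weighed in a tared tube, frozen on dry ice and stored at minus 80°C until it is homogenized whole.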